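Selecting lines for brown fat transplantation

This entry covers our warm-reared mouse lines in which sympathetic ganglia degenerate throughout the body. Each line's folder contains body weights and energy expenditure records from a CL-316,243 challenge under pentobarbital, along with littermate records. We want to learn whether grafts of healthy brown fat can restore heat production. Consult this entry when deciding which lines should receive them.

Anesthetized responses can be low in these lines despite normal fat, probably through inadequate oxygen delivery, which grafts cannot repair. Evidence is limited, so check each line.

1. Retest mice awake at 33 °C to avoid anesthetic bias.
2. Acclimate for 90 minutes, inject saline, and let readings settle to account for handling.
3. Give CL (1 mg/kg subcutaneously) and subtract baseline from the 40–180 minute mean to capture sustained thermogenesis.
4. Measure digested fat's CL-stimulated respiration, depot mass, and thermogenic proteins, because only a tissue deficit justifies grafting.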